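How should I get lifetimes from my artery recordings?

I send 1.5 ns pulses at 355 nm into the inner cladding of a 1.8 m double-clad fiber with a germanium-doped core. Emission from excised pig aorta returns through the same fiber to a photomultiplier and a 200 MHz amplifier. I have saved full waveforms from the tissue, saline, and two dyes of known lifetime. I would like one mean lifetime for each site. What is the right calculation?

Best answer: The usual calculation takes the centroid of the entire waveform, but that counts the fiber's fluorescence and makes lifetimes too short. Filters cannot fix this because the spectra overlap.

Fortunately, with a cladding launch, the fiber glows mainly at its entrance. That light arrives as an early burst, and the aorta's emission follows one round trip later, about 18 ns for your probe. A burst holding a tenth of the signal would cost you roughly 1.8 ns.

Overlay saline and tissue to find the pulse that only tissue produces. Open a time gate in the valley before it, keeping the whole rise and five to seven lifetimes of decay. Remove the constant baseline, then calculate τ = ΣtI(t)/ΣI(t) − t₀ from the gated signal I. For each channel, t₀ is one dye's gated centroid minus its known lifetime. Test the result with your second dye.

Evidence for this separation comes from a single system, so confirm that your saline trace is flat within the gate and that the burst does not saturate the detector.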